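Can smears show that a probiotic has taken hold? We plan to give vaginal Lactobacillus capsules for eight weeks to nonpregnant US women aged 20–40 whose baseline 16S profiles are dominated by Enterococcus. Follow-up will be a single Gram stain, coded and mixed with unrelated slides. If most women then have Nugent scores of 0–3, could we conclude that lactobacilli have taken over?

Best answer: Hopeful reading is the usual objection, but your coded slides deal with that. Notice instead that you measure "before" with one method and "after" with another, assuming you know what the second would have said at the start. That assumption is unsafe when a scale meets material it wasn't designed for.

Nugent's rules give four points for absent lactobacilli and none for cocci, so you probably imagine these women starting at 4–6. In practice, communities dominated by Enterococcus or Staphylococcus most often score 0–3, for reasons that remain untested. A capsule that did nothing could produce your result.

So no, a low score wouldn't establish a takeover. Collect both a smear and a sequencing swab at both visits. Tabulate blinded scores by community subtype, so that your expected score comes from paired observations, and use the follow-up 16S profile to decide whether Lactobacillus has become dominant.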